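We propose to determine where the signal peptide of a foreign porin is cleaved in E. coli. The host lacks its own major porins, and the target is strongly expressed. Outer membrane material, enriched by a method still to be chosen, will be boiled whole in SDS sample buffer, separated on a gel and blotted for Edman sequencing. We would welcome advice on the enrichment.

Host porins overlapping the band would be the obvious objection, but this strain removes it. The natural enrichment is a sarkosyl wash, which raises the question of whether preparing a sample changes its later behaviour. Sarkosyl can leave a recombinant porin resistant to mild detergents that would otherwise extract it, costing folded protein and falsely suggesting misfolding.

That might happen here too, but nothing in this proposal relies on mild extraction. The entire pellet goes into boiling SDS, and reduced solubility doesn't alter the N-terminal sequence.

I recommend ordinary sarkosyl fractionation. Treat the total membranes, collect the insoluble material by ultracentrifugation, and boil it as proposed. Transfer to PVDF, cut out the porin band and sequence the first several residues.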